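How would I know that a well-fed culture was going short? I've been reading about Hedgehog, a protein that uses up cholesterol as it matures. Fly cells can't make sterols, so overexpression can outrun what complete medium offers. Immature protein stays in the cells, looking as though its membrane anchor were holding it back.

Then there is lipid tracing in fibroblasts. Cutting glucose ought to make labelled galactose count for more, but reportedly yields much less labelling, probably because lipid synthesis itself relies on glucose. In each case the measured process draws on something the experimenter hasn't budgeted for.

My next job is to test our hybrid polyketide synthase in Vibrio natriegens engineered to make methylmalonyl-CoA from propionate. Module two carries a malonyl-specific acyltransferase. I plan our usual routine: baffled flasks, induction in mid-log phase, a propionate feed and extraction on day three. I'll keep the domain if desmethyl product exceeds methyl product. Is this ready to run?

I have an unbudgeted demand too, and any shortfall would be charged to the enzyme. The synthase is the added consumer, like Hedgehog. Propionate, like galactose, is what I remembered to feed. Malonyl-CoA is what I'm assuming will be there. If it isn't, the module may take methylmalonyl-CoA instead, and I'll discard a useful domain.

In propionate-fed E. coli, malonyl-CoA really is scarce enough for a malonyl swap to make mostly methyl product. Adding the importer MatC, the ligase MatB and malonate can shift that ratio over a hundredfold. For Vibrio I have only a suspicion, but it needs testing first.

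I can't simply copy the cholesterol fix, since malonate alone does little in E. coli. I'll build a matBC strain and grow it beside its parent, each with and without neutralized malonate, starting at 20 mM and holding propionate constant. If supply is limiting, desmethyl titre should rise. If nothing moves, I'll confirm by LC-MS that malonyl-CoA increased before I give up on the domain.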